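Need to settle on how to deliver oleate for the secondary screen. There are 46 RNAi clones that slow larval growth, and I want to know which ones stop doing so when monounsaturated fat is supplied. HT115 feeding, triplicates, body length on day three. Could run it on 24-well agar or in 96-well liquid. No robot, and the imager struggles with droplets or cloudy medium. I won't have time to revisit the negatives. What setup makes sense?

Use 24-well agar with sodium oleate mixed in. Liquid culture gives you cloudy wells, and oleate spread on top leaves droplets and uneven doses.

- Make NGM with 1 mM IPTG, 25 µg/ml carbenicillin and 0.1% Tergitol NP-40. Split it at 55°C and add oleate to one half at 0.5 mM, from a fresh, warm 100 mM aqueous stock.
- Seed both halves from the same cultures, induce overnight and add about 25 synchronised L1s per well at 20°C. You need 276 wells, or about 18 plates with controls.
- Put empty vector and fat-6 RNAi, which also hits fat-7, on every plate.
- Normalise length to empty vector on the same medium, then compare each clone with and without oleate.

Since negatives get only one chance, spend a week piloting the controls at 0.2, 0.5 and 0.8 mM. Take the highest dose that rescues, images cleanly and leaves normal growth intact. If fat-6 RNAi barely slows growth, use the fat-6; fat-7 double mutant. If the agar is too hazy, wash the worms into clear buffer for imaging.

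Include dpy-13 RNAi on both media too, because a supplement that weakens knockdown will look like a rescue.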